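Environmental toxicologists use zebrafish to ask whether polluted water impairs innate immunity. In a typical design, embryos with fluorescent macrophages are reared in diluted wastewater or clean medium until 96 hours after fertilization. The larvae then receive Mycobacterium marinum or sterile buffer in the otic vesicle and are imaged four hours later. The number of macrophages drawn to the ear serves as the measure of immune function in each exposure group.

The 96-hour exposure puts the injection on day four, when responding macrophages often remain around the vesicle instead of entering. Scoring only its interior therefore understates recruitment and can conceal toxicity. That simpler score requires injection on day three.

On day four, count the interior and an adjoining zone separately and combine them. Because the evidence is only qualitative, establish the zone beforehand in clean-water larvae, ending it where macrophage density after infection falls to the buffer level. For each exposure, recruitment equals the mean combined count with bacteria minus that with buffer.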